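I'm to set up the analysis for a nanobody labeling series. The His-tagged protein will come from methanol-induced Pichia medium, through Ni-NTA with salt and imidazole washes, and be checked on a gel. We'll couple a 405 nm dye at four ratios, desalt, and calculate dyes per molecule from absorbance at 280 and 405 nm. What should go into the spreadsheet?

The calculation assigns all absorbance at one wavelength to something I add. But anything colored that is already stuck to the protein will stay through washing and desalting, and be counted too.

Nanobodies from this medium can carry a yellow pigment despite high salt, imidazole and a clean gel. Its broad peak near 400 nm lies under my dye's, so I would overestimate labeling and might settle on too little dye.

The first entry must therefore be a spectrum of unlabeled protein. If the peak is there, I'll have the nanobody washed on the resin with 20 column volumes of 1% LDAO, then 30 of detergent-free buffer, before elution. That detergent strips the pigment with no noticeable protein loss, while Triton X-100 leaves it behind. I'll apply the usual formula only to batches that start with no detectable absorbance between 350 and 500 nm.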